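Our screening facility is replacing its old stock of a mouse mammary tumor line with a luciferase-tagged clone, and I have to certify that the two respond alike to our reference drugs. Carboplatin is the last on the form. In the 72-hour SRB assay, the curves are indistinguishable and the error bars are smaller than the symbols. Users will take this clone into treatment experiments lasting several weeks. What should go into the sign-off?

The sign-off needs a five-day comparison. Carboplatin acts slowly, and on day three an arrested cell that will die can stain much like one that will recover. A clone that is many times more resistant could pass your test. Small error bars show precision but cannot reveal a premature readout.

1. Expose both stocks for 72 and 120 hours in three independent, parallel runs. Extend the dilutions downward.
2. Pick a density that sustains untreated growth to the end, and fix a baseline plate when you dose.
3. Scale each stock to its own untreated wells, then calculate IC50(clone)/IC50(parent) for each duration, with intervals from the runs' log ratios.
4. Should the stocks diverge late, use the baseline to check for unequal growth, and compare caspase-3 and PARP cleavage at the later time.

Hidden resistance of this kind is thinly documented, and applying it to mouse cells is an inference. If both intervals fall within your acceptance limits, certify comparable response at those two durations, without extending the claim to weeks of treatment.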